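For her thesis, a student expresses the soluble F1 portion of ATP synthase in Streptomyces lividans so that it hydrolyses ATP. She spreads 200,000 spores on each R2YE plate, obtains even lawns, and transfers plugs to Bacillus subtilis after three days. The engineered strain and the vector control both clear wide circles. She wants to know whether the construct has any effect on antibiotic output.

**Question 1. Why might a working construct give this result?**

Her control may have been switched on by the way she plated it. So many spores probably use up the medium quickly, leaving both strains short of energy and both making antibiotics. An engineered ATP drain then has little visible effect to add. She needs a control that is still producing little, which means starting near 1,000 spores per plate.

**Question 2. What should her next experiment be?**

- She should adjust both stocks to 10⁴ viable spores per mL and spread 100 µL, without adding more to hasten confluence.
- Every 9 cm plate should hold 20 mL of R2YE, because volume determines the food available per spore. Leaving out the phosphate supplement gives about 1 mM, whereas 5 mM can repress both strains.
- Further plates should receive 10⁴ and 10⁵ spores. Findings differ among labs and 10³ is no proven optimum, so she must locate her own control's threshold.
- After 72 hours at 28 °C, she should take plugs from patches with comparable coverage. As the strain is new, she should sample on days two and four too.
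- Matching cultures on cellophane will provide dry weights, revealing whether the construct simply yields more mycelium.
- She should then independently repeat the condition in which both strains grow reliably and control zones stay small. A persistently active control calls for a lower inoculum or earlier plugs.

**Question 3. If the circles still match, is the answer no?**

Not yet. Diameter grows with the logarithm of concentration, approximately as d = a + b·log₁₀(C). Serial dilutions of an extract give b, and 10^(Δd/b) converts the difference in diameter into a fold change if the active compounds are similar. Individual compounds can differ tenfold or more behind matching zones, so she should extract both mycelium and agar and compare the strains on the same LC-MS instrument.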